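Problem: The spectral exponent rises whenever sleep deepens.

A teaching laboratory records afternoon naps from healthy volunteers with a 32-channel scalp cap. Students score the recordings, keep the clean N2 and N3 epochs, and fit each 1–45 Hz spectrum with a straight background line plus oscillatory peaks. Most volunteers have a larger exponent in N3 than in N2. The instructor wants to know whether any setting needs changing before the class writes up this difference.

**Diagnosis.** Nothing here calls for a different model. A steeper line in N3 can mislead in intracranial recordings, where the spectrum bends within the fitted range. That bend, called the knee, moves downward in N3 and steepens the line even though the falloff above it hardly changes. Knee frequency is then the appropriate outcome.

These recordings come from the scalp, however, and include only N2 and N3. Such spectra are generally described better by a straight background, so an added knee parameter would have little to estimate. Keep the fixed model, log10 P(f) = b − χ·log10 f, with offset b and exponent χ.

**Action.**

1. Confirm that both stages have the same reference and filters, and that epochs containing arousals, sweat drift or muscle activity were removed.
2. Estimate every spectrum identically, for example by Welch's method with 15-second windows.
3. Fit 1–45 Hz with common peak settings. A maximum of eight peaks, each 1–12 Hz wide, is workable and keeps spindle power from pulling on the line.
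4. Look over the fits on log-log axes as routine quality control. Away from the peaks, residuals should scatter around zero.
5. Average the exponent across a preselected set of channels, leaving one value per volunteer per stage. Channels from one head are not independent observations.
6. Subtract each volunteer's N2 value from their N3 value. Apply a paired t-test or signed-rank test, and give the difference with a confidence interval.

**Write-up.** If the test supports the pattern, students can state that the scalp aperiodic spectrum is steeper in N3 than in N2. They should name the model, frequency range and reference, since exponents depend on those choices.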